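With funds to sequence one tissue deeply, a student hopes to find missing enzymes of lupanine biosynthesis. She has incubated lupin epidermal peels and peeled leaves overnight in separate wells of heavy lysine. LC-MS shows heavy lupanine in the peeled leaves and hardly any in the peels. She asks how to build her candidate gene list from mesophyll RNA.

The list depends on choosing the producing tissue. Her signal equals production minus loss, and isolated lupin epidermis loses nearly all its alkaloids within hours. An empty peel therefore cannot exclude production, while the peeled leaves still carry upper epidermis.

To avoid that loss, she should feed intact detached leaves through their petioles, peeling and freezing at intervals over 24 hours. Transport now contributes too, so she should see where labeled lupanine rises first, check that lysine delivery cannot explain it, and confirm with lysine decarboxylase expression. That tissue is the one to sequence.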